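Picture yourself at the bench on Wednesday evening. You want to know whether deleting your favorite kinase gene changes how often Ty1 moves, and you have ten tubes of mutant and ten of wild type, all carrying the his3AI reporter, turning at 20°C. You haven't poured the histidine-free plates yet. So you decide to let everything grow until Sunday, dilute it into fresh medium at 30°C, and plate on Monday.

That delay changes your answer twice. Reaching stationary phase can lower the apparent rate something like sixfold. Then regrowth erodes the His+ fraction, with more doublings costing you more. Your two strains may not suffer equally, either. So pour the plates first and start again at 5,000 cells per milliliter. Take each strain while it is still mid-exponential, say at ten million per milliliter, so that both have doubled about eleven times, even if they finish on different days. Then spread them straight onto selective and rich plates.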